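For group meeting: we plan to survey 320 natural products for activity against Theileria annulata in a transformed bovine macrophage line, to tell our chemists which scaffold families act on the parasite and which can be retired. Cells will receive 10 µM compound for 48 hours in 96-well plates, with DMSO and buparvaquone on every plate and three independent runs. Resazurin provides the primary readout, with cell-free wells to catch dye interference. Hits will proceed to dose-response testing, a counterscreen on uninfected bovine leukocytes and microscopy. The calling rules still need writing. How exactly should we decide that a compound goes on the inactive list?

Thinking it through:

An inactive call is meant to say that a compound does not affect the parasite, whereas resazurin mainly measures the number and metabolism of host cells. The two are linked because Theileria drives host proliferation, so the rule depends on how quickly parasite damage becomes a host signal.

Dye interference is covered by the cell-free wells, random variation by three runs, and general toxicity by the counterscreen. None of these addresses a compound that damages the schizont while the macrophage carries on. Parasite proteins and the host signalling they sustain need not disappear immediately, and a compound that blocks parasite division may take several host divisions to deplete it. At 48 hours, such wells could look like DMSO. Buparvaquone shows that the assay detects its own mechanism on that schedule, but cannot validate slower or different ones. Because microscopy is reserved for hits, these misses would never be examined. Their frequency is uncertain, but the risk is real enough to matter when whole families are being retired.

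A resazurin negative should therefore be recorded only as having no effect on culture viability at 10 µM over 48 hours. To qualify for the inactive list, it should also be negative in a parallel plate exposed for longer, around 96 hours at a seeding density that avoids confluence, and stained to measure the fraction of cells infected and parasite nuclei per cell.

A reasonable starting rule is that resazurin, host cell count and both parasite measures stay within 20% of DMSO in all three runs, with that margin checked against control scatter and buparvaquone clearly separated in both assays. Anything discordant remains unresolved. Retire a family only when all its tested members meet this rule, stating the concentration and exposure. If imaging capacity is limited, leave unimaged families unclassified.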